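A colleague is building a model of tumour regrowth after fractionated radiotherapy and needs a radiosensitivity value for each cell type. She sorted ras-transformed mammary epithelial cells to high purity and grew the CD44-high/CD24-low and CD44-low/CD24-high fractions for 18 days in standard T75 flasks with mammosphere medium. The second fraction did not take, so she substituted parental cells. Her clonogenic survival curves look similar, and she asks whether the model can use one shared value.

The telling detail is 18 days on adherent plastic in mammosphere medium. Within two weeks, that combination lets stem-like cells produce epithelial CD44-low/CD24-high descendants, and it fails to keep sorted non-stem cells alive. She probably compared a mixture with mostly non-stem parental cells, which could hide a real difference. A shared value is not yet justified.

She should stain any remaining culture for CD44 and CD24, then sort afresh to above 99.5% purity. Both fractions should grow attached in equal parts DMEM and F12, supplemented with foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). Their identities can last about a month this way. She should compare markers against parental cells weekly and at irradiation, confirm that only the stem-like cells re-form spheres, and then fit new curves.

Not every laboratory sees the same stability, so she should first follow both fractions' survival, markers and appearance for 14 days in both media.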